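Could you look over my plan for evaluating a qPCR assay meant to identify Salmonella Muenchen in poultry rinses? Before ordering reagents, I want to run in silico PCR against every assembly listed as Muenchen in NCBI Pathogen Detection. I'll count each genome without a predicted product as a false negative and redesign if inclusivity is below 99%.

Verify your target list before judging the primers. Local SeqSero2 typing contradicts NCBI's own SeqSero2 label for approximately 5% of Muenchen assemblies, with Valdosta the usual alternative. That far exceeds your 1% allowance, and some apparent misses could be correct rejections.

Run SeqSero2 on reads and assemblies for all targets, whether or not they amplify. Check disputed genomes for mixtures, then compare them with both serovars' references in antigen gene and whole-genome trees before changing labels. Base your redesign decision on the confirmed Muenchen, and tabulate the others separately.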